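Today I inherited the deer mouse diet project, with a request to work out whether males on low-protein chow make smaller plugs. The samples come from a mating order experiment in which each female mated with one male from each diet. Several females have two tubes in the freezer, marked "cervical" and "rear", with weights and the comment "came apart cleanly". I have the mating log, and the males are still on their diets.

I can't equate a tube with a male. In bank voles, a cleanly detached cervical piece can carry both males' material, leaving just part of the second plug behind it. I don't know how often deer mouse plugs mix, and finding out would require isotope labelling. I'll therefore treat these as suspected mixtures, leave both individual masses blank, and report the count. To answer the diet question, I'll rest the males for at least a week, mate each as a female's only partner, and weigh those plugs.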